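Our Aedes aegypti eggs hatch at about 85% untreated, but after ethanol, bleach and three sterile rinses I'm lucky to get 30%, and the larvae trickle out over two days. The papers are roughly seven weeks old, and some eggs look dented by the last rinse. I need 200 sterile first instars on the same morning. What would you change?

My best bet is bleach damage to older eggs, plus a weak hatching stimulus. Denting suggests weakened shells, while the trickle suggests too much oxygen, since microbes normally deplete it to trigger hatching.

1. Use eggs one to three weeks old, kept damp for three days after laying, then stored humid. Discard any already collapsed.
2. Shorten the treatment. Try 70% ethanol for five minutes, fresh 0.5% sodium hypochlorite (check the stock strength) for two minutes, then three immediate rinses. Use a cell strainer for precise timing, and keep the eggs wet afterwards.
3. Hatch in sterile water at 27°C under vacuum for 20 to 40 minutes, with a filtered vent. Without a vacuum, use water autoclaved in a nearly full bottle and sealed while cooling. Move hatchlings to shallow water promptly.

Pilot this with 50 eggs per group, comparing no treatment, your current treatment and the shorter one, each with and without vacuum. Rescue by vacuum points to the stimulus, and rescue by shorter treatment to damage. If denting persists, omit or shorten each chemical in turn.

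On the day, start early with 600 eggs, or 1,000 if using the old papers, and collect for three hours. If timing stays loose, hatch overnight without food, since sterile larvae remain first instars. Recheck sterility by culturing larvae in broth and on agar.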